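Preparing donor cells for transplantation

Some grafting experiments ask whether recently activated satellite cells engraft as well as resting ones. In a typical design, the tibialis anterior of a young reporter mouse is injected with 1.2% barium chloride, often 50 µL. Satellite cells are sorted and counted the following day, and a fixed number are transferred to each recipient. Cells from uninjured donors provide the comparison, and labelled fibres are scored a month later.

The volume injected into a muscle governs both how many satellite cells survive and how soon they divide. About half are gone within 18 hours of a 10 µL injection. After 50 µL, losses are much heavier and division is delayed. Choosing the larger volume for thorough activation therefore supplies fewer donor cells, and those cells are behind schedule. The difference fades within several days in the donor muscle, but these cells are collected before then. It is the time of harvest that decides the dose, however late the graft is scored.

Inject donors with 10 µL of the 1.2% solution by microsyringe, along the muscle's long axis, under anaesthesia with analgesia. Calculate donor muscles as cells required divided by a conservative yield, initially about 1,800 per muscle. A graft of 5,000 cells thus needs three muscles.

The evidence for this volume is narrow, so verify yield in a pilot and examine Pax7-stained sections at several levels. If undamaged regions are contributing resting cells, improve needle placement before considering more fluid.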